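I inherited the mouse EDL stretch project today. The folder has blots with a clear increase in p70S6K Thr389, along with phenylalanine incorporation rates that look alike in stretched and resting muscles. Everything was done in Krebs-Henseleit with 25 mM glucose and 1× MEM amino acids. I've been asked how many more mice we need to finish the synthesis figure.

I should switch to high-glucose DMEM before ordering a cohort. That buffer can let stretch activate mTOR with little or no gain in synthesis, so those bands tell me nothing about whether the bath is good enough. More mice might just measure a flat response more precisely.

I'll run a small stretched-versus-resting pilot in DMEM, redoing both incorporation and blots. I want to see it work here, since the evidence is from just one lab. If incorporation climbs, that effect and its variance will set my animal numbers.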